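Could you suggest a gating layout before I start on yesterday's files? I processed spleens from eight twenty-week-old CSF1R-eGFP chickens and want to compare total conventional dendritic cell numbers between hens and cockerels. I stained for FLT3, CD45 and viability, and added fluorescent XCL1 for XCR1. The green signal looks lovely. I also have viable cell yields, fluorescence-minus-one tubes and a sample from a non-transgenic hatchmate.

The usual layout starts with eGFP-positive cells, and that throws away real dendritic cells. Expect something like 20% of splenic cDCs to be reporter-negative or low, even though they have just as much CSF1R on their surface. That figure is tentative and may not hold in your adults, so you cannot simply add it back.

Build your hierarchy as broad leukocyte scatter, singlets, live cells and CD45-positive cells. Be strict on viability, as dead cells pick up XCL1. Put everything left on a FLT3 versus XCL1 plot and take the FLT3-high XCR1-positive cloud. Your minus-XCL1 tube gives one border, and the lower edge of the bright FLT3 cloud gives the other.

For each bird, express that cloud as a fraction of live singlets and multiply by its viable yield. Compare the sexes on those totals.

Look at green last, setting the cutoff with your hatchmate. You should find a dim or negative minority, which stays in the count. If you don't, check for an eGFP threshold or a gate inherited from a template.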